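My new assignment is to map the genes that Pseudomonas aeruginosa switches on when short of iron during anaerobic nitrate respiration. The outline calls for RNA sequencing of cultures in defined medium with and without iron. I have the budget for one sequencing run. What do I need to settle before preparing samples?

I need responding cells, and poor growth or low cellular iron won't establish that. In one strain, if not more, anaerobic omission virtually stops growth while hardly inducing PrrF or pvdS. Adding the Fe(II)-binding protein calprotectin to replete medium allows growth and induces both strongly. Since labs report conflicting outcomes, I'll compare PrrF at 8 h in triplicate replete, iron-omitted and calprotectin cultures (10 µM human heterodimer) from one preculture. If omission induces it strongly, I'll keep that cheaper option. Otherwise, I'll sequence calprotectin cultures once they pass the same test.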